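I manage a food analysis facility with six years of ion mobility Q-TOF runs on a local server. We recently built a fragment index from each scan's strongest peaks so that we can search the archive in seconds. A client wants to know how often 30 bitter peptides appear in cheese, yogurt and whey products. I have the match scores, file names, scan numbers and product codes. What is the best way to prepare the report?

Ordinarily one would filter on the search score and tally by product, but your index has discarded peaks that could disprove a match. Peptides sharing a few intense ions may therefore be heavily overcounted, even if some plots look good.

Use the scan numbers to extract the full peak list for every candidate. Align it with the unfiltered reference, allowing each peak one partner within 0.02 Da. With intensities a and b on the same scaling, evaluate Σ(aᵢbᵢ)/√(Σa² × Σb²). Unpartnered peaks add nothing above the line but must remain below it. Begin with a cutoff above 0.7 and a three-ion minimum, and examine close calls yourself. Hold back any scan you cannot recover.

List each peptide's pass rate separately, and flag references that also match other structures in established libraries. Attach product codes afterward and count samples, explaining that noisy spectra can be missed. For identifications the client will act on, run standards under identical conditions, looking for retention times within 0.1 minutes and collision cross sections within 2%.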